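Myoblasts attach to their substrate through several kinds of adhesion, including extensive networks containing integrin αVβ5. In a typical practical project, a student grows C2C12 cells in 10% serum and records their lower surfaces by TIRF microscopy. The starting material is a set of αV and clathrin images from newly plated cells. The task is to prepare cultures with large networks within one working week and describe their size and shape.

An integrin's best-known ligand is not always the quickest route to a particular adhesion. Vitronectin supports focal adhesions first, small reticular adhesions at about four days, and large networks at about ten. Fibrillar collagen I, although not a classical αVβ5 ligand, produces networks in one to three days. The difference is unexplained and rests on qualitative evidence, which daily scoring of both coatings for three days can test.

The coating consists of eight volumes of rat-tail collagen I (3–4 mg/mL), one of 10× DMEM and one of 10× reconstitution buffer, mixed on ice to give 26 mM bicarbonate and 20 mM HEPES at pH 7.4. It is centrifuged (9,000 g, 3 minutes, 4 °C) and spread very thinly over chilled coverslips. After 5 minutes on ice, it polymerizes for 30 minutes at 37 °C in 5% CO₂. Cells are seeded onto the wet surface and fixed after 48–72 hours.

Networks are traced from interconnected αV and stonin1 staining that lacks paxillin and vinculin. Tracing clathrin would reduce one continuous network to scattered islands, so plaques are measured separately within the finished outline.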